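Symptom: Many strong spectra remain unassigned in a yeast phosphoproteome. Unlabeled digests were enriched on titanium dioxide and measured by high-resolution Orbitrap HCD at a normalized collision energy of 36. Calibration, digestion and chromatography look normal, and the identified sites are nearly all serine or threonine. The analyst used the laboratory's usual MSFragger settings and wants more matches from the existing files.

Cause: This energy strips most phosphates, so variable-modification searches predict fragments that are largely missing.

Fix: Remove variable phosphorylation, even for multiply phosphorylated peptides. Use labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localization and a −18.01056 fragment remainder. Filter to a 1% false discovery rate, then place sites using PTMProphet's lability mode.

Do not keep variable phosphate as a backup, because offsets alone should match about 15% more spectra than both together. Margins outside human samples are uncertain, so compare on one file.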